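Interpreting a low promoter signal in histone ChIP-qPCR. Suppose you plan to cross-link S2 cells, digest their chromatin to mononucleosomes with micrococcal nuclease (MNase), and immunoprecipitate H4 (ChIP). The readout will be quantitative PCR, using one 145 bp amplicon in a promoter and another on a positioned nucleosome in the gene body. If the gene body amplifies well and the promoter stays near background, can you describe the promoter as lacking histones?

This assay cannot establish that. In cross-linked S2 cells, many seemingly vacant promoters yield histone-associated fragments under 140 bp after light digestion. Those pieces cannot span a 145 bp amplicon, and their signal fades as digestion increases.

Prepare a very light digest and one with at least ten times more MNase. Perform H4 ChIP, preserve short DNA, and sequence paired ends. Compute fragment count × 170 / mappable genome size, aiming well beyond 240 overall and 1.3 for the light digest's short fragments. Scale the under-140 bp and 140–200 bp classes to their own totals, then look for a short-fragment peak in your promoter's trough. If you find one, a shorter amplicon on the light digest is the first thing to try for routine assays, validated against the sequencing.

"Does anybody actually know why the pieces come out so small?"

The cause is unsettled. MNase could be cutting inside fragile nucleosomes, or the particles could already be small or partly unwrapped. Either way, sequence first and describe any peak as histone-associated DNA.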